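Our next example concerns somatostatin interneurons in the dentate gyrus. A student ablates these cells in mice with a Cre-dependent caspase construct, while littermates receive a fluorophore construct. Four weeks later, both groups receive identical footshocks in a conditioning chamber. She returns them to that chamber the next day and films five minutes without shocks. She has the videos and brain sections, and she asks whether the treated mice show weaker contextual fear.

Recall when a test like this can mislead us. If interneurons are temporarily silenced during shocks and are working again at testing, the animal learns in one circuit state and must remember in another. A memory may then appear only when silencing is repeated. In that situation we add off-on-off sessions in both novel and training contexts, in counterbalanced order. Findings on this are mixed across labs, so you would check it in your own preparation.

These cells, however, were removed weeks before training. They are equally absent on both days, and there is no temporary training state to restore. The ordinary comparison is the right one, and it goes as follows.

First, examine the sections to confirm the loss of somatostatin cells and the condition of neighboring tissue. Apply exclusion criteria without looking at the behavior.

Second, score the videos blind to group, using one definition of freezing throughout, such as no movement except breathing for at least one second.

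Third, inspect the training recordings. Compare movement before the first shock and reactions to the shocks, since hyperactivity or reduced sensitivity could alter freezing for reasons unrelated to memory.

Fourth, divide each mouse's seconds of freezing at test by 300 and multiply by 100. Plot every animal, and inspect 30-second bins for the time course.

Fifth, estimate the difference between groups with a confidence interval, treating the mouse as the unit of analysis. Welch's t test is suitable if the distributions are reasonably well behaved.

Finally, state the conclusion. If the ablated mice freeze less, with comparable baseline movement and shock responses, she can report that ablation impairs contextual fear. A permanent lesion spans acquisition, consolidation, and retrieval, so it cannot identify the affected stage. Her question was whether contextual fear is weaker, and the recordings she already has can answer it.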